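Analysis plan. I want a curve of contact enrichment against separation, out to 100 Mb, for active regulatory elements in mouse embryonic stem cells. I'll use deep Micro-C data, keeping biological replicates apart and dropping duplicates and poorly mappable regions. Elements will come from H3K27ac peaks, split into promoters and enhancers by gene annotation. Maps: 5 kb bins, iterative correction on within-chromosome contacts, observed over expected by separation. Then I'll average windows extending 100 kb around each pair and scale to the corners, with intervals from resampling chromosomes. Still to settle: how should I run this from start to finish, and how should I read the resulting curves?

Besides fragmenting chromatin, micrococcal nuclease preferentially attacks open elements, while cross-linking and ligation also depend on local protein occupancy. Iterative correction largely removes these recovery differences. Any residue would appear as a cross through the window, with arms of about 1.2 needed to mimic a centre of 1.44, so it can be checked directly.

H3K27ac selection also picks out active compartments, but their broad enrichment largely cancels on scaling to the corners. At short separations, however, those corners approach the diagonal and straddle domain boundaries, making them a poor reference.

The plan can therefore proceed. Filter and balance each replicate, excluding the first two diagonals, and calculate expected values per chromosome. Merge peaks sharing a bin, then group promoter–promoter, promoter–enhancer and enhancer–enhancer pairs into logarithmic distance bands, interpreting those below roughly 1 Mb separately. Average windows before dividing by corners, since individual distant windows are mostly empty. Compare centres with the product of the corner-scaled arms and with shifted pairs, then resample chromosomes, noting that fewer contribute near 100 Mb. Values above one that exceed the arm prediction indicate focal preference beyond the neighbourhood. A flat or rising curve means that this relative preference persists, even while absolute contact frequency falls steeply.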